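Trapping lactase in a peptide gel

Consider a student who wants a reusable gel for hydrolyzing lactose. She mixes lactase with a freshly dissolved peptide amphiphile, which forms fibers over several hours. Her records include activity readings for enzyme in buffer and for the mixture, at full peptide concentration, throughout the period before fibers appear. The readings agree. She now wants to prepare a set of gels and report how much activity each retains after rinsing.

Some enzymes are inhibited by unassembled peptide although they tolerate its finished fibers. In those cases, the fibers must be formed and freed of monomer before enzyme is introduced. Here, however, lactase remains fully active when monomer is most abundant, so growing the gel around it is appropriate. The student should mix, allow gelation, rinse, and assay both gel and rinses. Retained activity is total gel activity divided by that of a matched soluble control. Any shortfall should first be examined for leakage or slow substrate diffusion.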